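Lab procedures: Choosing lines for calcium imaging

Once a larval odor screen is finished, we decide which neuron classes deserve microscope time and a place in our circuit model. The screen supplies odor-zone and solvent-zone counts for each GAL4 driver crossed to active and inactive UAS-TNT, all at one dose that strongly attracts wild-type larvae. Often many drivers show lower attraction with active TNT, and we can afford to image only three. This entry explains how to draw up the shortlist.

A shortlist taken straight from those differences could commit months of imaging to irrelevant neurons. Every silenced group shares the active TNT strain, which can apparently reduce attraction without any driver, even after backcrossing. One stock's defect could thus look like many hits.

1. Cross both TNT lines to the background strain. Evidence for this bias is limited to one odorant and assay, so measure it here.

2. Pilot both driverless crosses and the inactive-TNT driver crosses at several doses, because strong wild-type attraction is no guarantee. Keep the screening dose if all respond normally. Otherwise, fix the lowest that attracts all strongly and similarly.

3. Retest candidates beside their three controls so that conditions match. Score plates as (odor − solvent)/(odor + solvent).

4. Fit a driver-by-TNT-form ANOVA. Retain only candidates falling below both active alone and driver with inactive in corrected post-hoc tests, since the others have no demonstrated role.

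5. Rank these by (driver with active − driver with inactive) − (active alone − inactive alone), with confidence intervals. More negative values indicate larger specific losses.

6. Before booking imaging, check an unrelated driver and seek confirmation without TNT. Label the model with the tested dose, because other doses may use other pathways.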